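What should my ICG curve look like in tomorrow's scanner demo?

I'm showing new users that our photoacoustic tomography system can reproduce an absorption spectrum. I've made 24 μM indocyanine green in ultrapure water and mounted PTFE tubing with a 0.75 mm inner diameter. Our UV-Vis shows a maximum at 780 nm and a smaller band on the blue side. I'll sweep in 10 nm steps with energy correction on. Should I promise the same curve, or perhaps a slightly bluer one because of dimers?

**Best answer:** Expect a redder one, peaking around 800 nm, with the smaller band closer in height to the main one. The tube will probably look like a ring, too.

Your dimer argument concerns free solution. Your tubing offers over ten times as much wall per volume as a standard cuvette, and ICG leaves water to settle on PTFE, where it appears to aggregate. The scanner sees that altered dye whether or not energy correction is on.

Here is how to make the demo a fair test.

1. Make up copper sulfate and nickel sulfate, both stable, with peak absorbances equal to your dye's. Scale from roughly 100 mM copper sulfate for an optical density of 1 per centimeter at 810 nm. Run all three on the UV-Vis to get A(λ).
2. Mount four pieces of the same tubing, add those solutions and plain water, and image them together with similar light on each.
3. Put the cross-sections on screen before drawing regions. Solid salt discs next to an ICG ring tell you dye is on the wall. If the salts are rings as well, look into detector bandwidth or reconstruction.
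4. Draw around each complete tube, wall and all, and subtract background to get its mean S(λ). Sampling just the middle won't rescue you, because wall signal can blur inward.
5. Convert each curve using P(λ) = S(λ) × A_copper(λ) / S_copper(λ).
6. Overlay the normalized results on the UV-Vis curves. Copper's agreement is built in. If nickel lines up and ICG doesn't, look to the dye and tubing, and keep your wavelength axis as it is.

Don't promise exactly 20 nm. Support for that number is slim, aggregation is inferred, and other plastics or formulations may behave differently. You can check for retained dye by rinsing with water and scanning again. If you do see a ring and a shift, tell your users not to save that curve as a reference for free or circulating ICG.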